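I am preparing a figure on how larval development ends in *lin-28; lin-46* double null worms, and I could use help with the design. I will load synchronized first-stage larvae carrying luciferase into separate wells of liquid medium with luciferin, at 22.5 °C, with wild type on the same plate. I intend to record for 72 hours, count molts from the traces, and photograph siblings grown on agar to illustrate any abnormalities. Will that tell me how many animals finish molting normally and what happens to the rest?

Stop the run at about 52 hours and examine animals from the wells themselves, paying particular attention to their heads. Expect roughly half of your double mutants to show a steep rise in place of the fourth dip. These animals have trouble shedding their pharyngeal cuticle, ranging from old cuticle stuck at the mouth to a partly torn-out pharynx. From traces alone, you could easily report them as burst, dead or finished after three molts.

Here is how I would proceed.

1. Follow the traces and number each animal's molts in order. The mutant's stages can run long, so avoid assigning them by wild-type times.

2. Mark every rise that replaces a dip as a suspected defective molt. For a rise after a completed fourth molt, consider vulval bursting, which also increases the signal. Let the microscopy make the final call.

3. Once the rises have appeared, recover the worms individually and keep each linked to its trace. The 52-hour point works at your temperature when counted from loading synchronized first-stage larvae. It does not apply to loading embryos.

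4. Drop the agar siblings as stand-ins. The defect appears to be specific to liquid culture, although the evidence for that is thin.

5. Mount animals with a rise alongside double mutants that dipped normally on the same plate. Use wild type if none did. Under differential interference contrast, score every animal for attached mouth cuticle, a torn pharynx and vulval rupture.

6. Do not treat the rise as the moment of death. Affected animals go on to accumulate late-stage embryos.

In the figure, show completed and attempted molts separately, and give the liquid culture conditions in the legend. Label each animal with three dips, a rise and confirmed shedding failure as having three completed molts and a defective fourth, and place its head image beside its trace.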